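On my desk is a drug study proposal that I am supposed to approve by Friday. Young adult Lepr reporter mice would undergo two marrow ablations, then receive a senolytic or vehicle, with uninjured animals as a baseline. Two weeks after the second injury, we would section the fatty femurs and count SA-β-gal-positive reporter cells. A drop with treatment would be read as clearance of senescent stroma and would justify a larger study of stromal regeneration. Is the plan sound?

It is not sound yet, because the endpoint cannot say which cells changed. In this model, SA-β-gal signal is mainly in adipocytes, and those derived from labeled stroma still carry the reporter. A treatment that merely reduced marrow fat could lower the count while leaving stroma untouched.

The essential change is to stain for perilipin and LepR alongside SA-β-gal in all three groups. I want separate cell totals and positive fractions for adipocytes and for stroma that has LepR but no perilipin. First we ask whether vehicle-treated stroma exceeds the uninjured baseline at all, and whether an arrest or DNA damage marker confirms it. Only then does it make sense to ask whether the drug reduces senescent stroma. A fall confined to fat cells should be reported as adipocyte-associated.

Regeneration needs a direct test, since weakly stained stroma can still perform poorly. A workable one is a colony assay seeded below 10^5 nucleated marrow cells per cm² and grown for 21–28 days. I will return the proposal and approve it once both additions are in.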